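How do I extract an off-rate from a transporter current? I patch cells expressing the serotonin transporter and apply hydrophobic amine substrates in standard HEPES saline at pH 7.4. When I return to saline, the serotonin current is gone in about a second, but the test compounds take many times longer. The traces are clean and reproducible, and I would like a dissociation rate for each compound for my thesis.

Most people would fit the tail and call 1/τ the off-rate. However, your amines soak into the cell as free bases and drift back out during the wash, activating transporters again. You may be timing the emptying of the cell.

Start over at external pH 5.5, buffered with 10 mM MES, including your serotonin controls. This leaves about 80 times less free base and largely restores amplitudes suppressed by internal amine. Redetermine Km there.

Tails in plain saline can still deceive at that pH. Apply five to ten times Km, then change within 100 ms to 100 µM cocaine at pH 5.5, with no intervening rinse. Fit single exponentials and compare with identically treated serotonin.

Whatever slowness cocaine removes points to rebinding, and it may remove all of it. Matching serotonin's roughly 3 s⁻¹ gives only a lower bound on release. Anything still slower suggests slow release or a slow conformational transition.

Not every lab finds the same, so test your preparation with tenfold more substrate. Extra slowing suggests some permeation remains.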